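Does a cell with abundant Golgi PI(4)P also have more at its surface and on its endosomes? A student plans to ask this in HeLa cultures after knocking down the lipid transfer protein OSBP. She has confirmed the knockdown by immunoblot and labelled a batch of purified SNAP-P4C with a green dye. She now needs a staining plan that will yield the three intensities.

Correlating pools requires measurements from the same cell. Each coverslip receives one preparation, so that preparation must reveal every pool. Antibodies fail this requirement, needing digitonin for Golgi and saponin for the surface. Her probe meets it, and copying their split would destroy the pairing.

She should therefore fix with warm 4% paraformaldehyde plus 0.2% glutaraldehyde, quench, and chill. Next come 45–60 minutes on ice in 0.5% saponin, 5% BSA and 500 nM SNAP-P4C, cold washes and post-fixation. Three marker-defined masks then give three relative intensities per cell.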